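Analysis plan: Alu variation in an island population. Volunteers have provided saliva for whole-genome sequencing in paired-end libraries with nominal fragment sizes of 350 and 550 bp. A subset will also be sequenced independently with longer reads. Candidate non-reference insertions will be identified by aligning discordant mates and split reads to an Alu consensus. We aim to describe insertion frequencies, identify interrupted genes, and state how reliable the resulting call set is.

Filtering will depend on both the nearby annotation and the supporting evidence. A single short buffer around Alus would overlook 7SL RNA loci, whose reads resemble Alu through common descent. It would also admit distant false calls created when normal fragments of atypical length extend into reference Alus.

We will first buffer all 7SLRNA records by 200 bp in both directions and eliminate every Alu candidate within them. These records must be retrieved explicitly, as their class is srpRNA. The loss should be a tiny share of calls, but it protects the gene-disruption analysis, in which true events are very uncommon.

We will next buffer all Alu-family records by one fragment length in both directions, initially an upper percentile of each library's observed distribution. This exclusion will govern candidates with read-pair evidence alone. Read-pair calls must additionally have a minimum of two fragments on each side. Candidates with uniquely anchored long split reads will be exempt from the Alu buffer, which spans much of the genome and addresses an error they do not share. Unrelated repeats will remain searchable.

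Support for the exact widths is limited. We will therefore examine candidate density as a function of distance to the nearest Alu and 7SL record, stratified by evidence type, enlarge the buffers until enrichment ceases, and report the known insertions forfeited. Any short split-read calls adjoining reference Alus will be validated before exemption, with a narrow buffer retained should artifacts continue.

False discovery will be determined by PCR of a random sample from each method. Gene-interrupting candidates will form an additional panel, because sampling may miss rare error classes.

In volunteers with both data types, sensitivities s1 and s2 will be the proportion of the other method's validated calls that each detects. Joint sensitivity will be 1 − (1 − s1)(1 − s2), flagged as optimistic wherever the methods draw on the same reads.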